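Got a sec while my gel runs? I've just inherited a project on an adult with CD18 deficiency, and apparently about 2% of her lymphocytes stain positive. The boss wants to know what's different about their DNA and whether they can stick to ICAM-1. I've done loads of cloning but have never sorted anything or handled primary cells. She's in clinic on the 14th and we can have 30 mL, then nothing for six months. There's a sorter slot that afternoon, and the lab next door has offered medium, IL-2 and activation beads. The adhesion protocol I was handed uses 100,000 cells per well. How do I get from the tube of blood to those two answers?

Get both answers from fresh cells, and don't count on expanding them, even after sorting. Her positives are probably revertants, cells that have repaired the defect. These are often mature CD8 memory cells that may barely divide with beads, so they can all but vanish as the negatives grow. Rehearse on healthy blood with the sorter operator first.

Collect into heparin, keep it at room temperature and separate on Ficoll, alongside a healthy control. Expect 30 to 60 million PBMCs, and freeze a third in FBS with 10% DMSO. Stain the rest for viability, CD3, CD8, CD14 and CD18, using a nonblocking CD18 clone. Exclude monocytes, then sort positives and subset-matched negatives through a 100 micron nozzle into medium. You might recover 150,000 to 300,000 positives.

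Take 20,000 per fraction for DNA. Sequence ITGB2 across her mutations first, then the other exons if needed, and clone the products to resolve mixed traces.

Rest the remainder overnight and scale the adhesion assay down to 10,000 cells per well in a 384-well plate, counting by microscopy. Compare positives, negatives and healthy cells in duplicate on BSA, ICAM-1, ICAM-1 with PMA (50 ng/mL), and that last condition plus blocking anti-CD18.

If the yield is poor, prioritise DNA, then put thawed, rested PBMCs on ICAM-1 and check by flow whether the bound cells are enriched for CD18. Use the beads and IL-2 only on leftovers, with a division dye and cell counts to see whether her positives grow. Restain any resulting line for CD18 before using it.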